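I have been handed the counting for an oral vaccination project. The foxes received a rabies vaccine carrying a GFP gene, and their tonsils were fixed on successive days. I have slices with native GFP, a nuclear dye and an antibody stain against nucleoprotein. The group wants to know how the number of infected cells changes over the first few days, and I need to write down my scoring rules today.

Whatever I call infected has to mean the same thing on every day. GFP would be easy to segment, and on first-day tissue it would match nucleoprotein nicely. From the second day, though, a cell can be full of nucleoprotein and show no green. The likely reason is that inclusions are stable while soluble GFP disappears sooner. Any rule that needs GFP could therefore hand me a decline of my own making.

So I will define infection as a nucleated cell with cytoplasmic nucleoprotein above my unvaccinated and secondary-only controls. I must also search in that channel, or I will lose foci before counting begins. I will look for inclusions to distinguish these cells from debris, and enter GFP in a separate column afterward. My denominator will be all the volume I examine, with or without foci.

I have no reliable figure for how many cells lack GFP, since the evidence is sparse and descriptive. I will plot that fraction by day beside both densities. If green counts drop while nucleoprotein counts hold, I will suspect reporter loss.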